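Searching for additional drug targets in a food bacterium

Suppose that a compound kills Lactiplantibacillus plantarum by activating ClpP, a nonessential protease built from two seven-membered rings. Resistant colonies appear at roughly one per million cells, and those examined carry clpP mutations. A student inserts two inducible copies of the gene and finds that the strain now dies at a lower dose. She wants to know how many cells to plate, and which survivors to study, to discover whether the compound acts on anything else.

Multiplying the frequencies for three copies gives 10⁻¹⁸, but this assumes that intact copies keep working when another mutates. In an oligomer, a subunit with an ordinary assembly defect may still bind normal partners and hold them in inactive complexes. One mutation can then suffice, and the resistance frequency may not fall at all. Treating such alleles as rare exceptions can still underestimate the yield about a hundredfold. Proceed as follows.

1. Measure dosage during exposure. Compare ClpP levels in both strains, with and without inducer, each with and without compound, and estimate each locus's share. A stress-induced native promoter can overwhelm both inserts. Greater sensitivity does not demonstrate that mutations will be masked.

2. Run a pilot sized for the parental frequency. Expected colonies equal cells plated times frequency, so 10⁷ to 10⁸ cells should give about 10 to 100 per plate. Use independent cultures and include the parent.

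3. Determine survivors' minimal inhibitory concentrations over a broad range. Keep the inoculum far below the reciprocal of the frequency, for example at 10⁴ cells. Tentatively attribute high resistance to the most expressed copy and intermediate resistance to weaker ones. An intermediate value alone does not indicate another target.

4. Sequence each copy and its promoter separately in representatives of every class. Sequence whole genomes only when all copies are intact, and expect few such isolates or none.

5. Test dominance by assaying a fixed amount of purified wild-type protein with mutant protein added from an equal amount to a fourfold excess. Use an unrelated protein as a control. Confirm mixed complexes with different tags and native-gel immunoblots.

If the pilot frequency matches the parent's, reconsider the design before expanding it. Equalizing expression is an untested remedy, and even weak copies can yield resistant mutants.

This reasoning rests on limited evidence from Bacillus subtilis, so the blots and pilot must establish whether it carries over. Do not assume it for monomers, inhibited targets, or infections, where losing the target may be costly.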